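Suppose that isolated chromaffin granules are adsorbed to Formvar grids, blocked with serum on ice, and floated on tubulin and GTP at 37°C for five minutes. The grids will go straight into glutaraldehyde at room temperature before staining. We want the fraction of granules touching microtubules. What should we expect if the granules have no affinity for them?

Losing microtubules in cold washes is the usual fear, but these grids go directly into fixative. More important is that the particles occupy a small part of a large surface presumed inert. Weak attractions, summed over such a surface, can rival specific binding. Beads carrying mutant DNA, for example, collect many proteins, including some of the very factor that the mutation should exclude.

Microtubules caught by the film could thus cross indifferent granules and suggest an association. Do not expect zero.

Work with postsynaptic densities indicates that an ice-cold block can leave Formvar adhesive at 37°C, so the same is likely here. Before the tubulin, add a second block at 37°C, using 10% goat serum with protease inhibitors for 15 minutes. Check that granule-free grids are then nearly bare. Granules without affinity should score about the same as size-matched latex beads blocked in the same way.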